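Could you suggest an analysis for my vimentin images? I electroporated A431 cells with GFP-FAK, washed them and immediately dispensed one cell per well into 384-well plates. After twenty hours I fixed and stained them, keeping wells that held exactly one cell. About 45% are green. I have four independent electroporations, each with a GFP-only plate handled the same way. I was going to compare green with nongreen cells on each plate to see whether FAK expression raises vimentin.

Your comparison is suitable. Nongreen cells make a poor baseline when they have shared junctions, matrix or medium with expressing cells. They can then respond more strongly than the expressing cells, which can reverse the apparent effect. Yours went into individual wells before the plasmid was expressed, so they have had no expressing neighbors.

1. Set the GFP threshold before looking at vimentin, and keep the imaging settings constant.
2. Measure background-subtracted vimentin intensity in each cell.
3. For each plate, subtract the mean of the nongreen cells from the mean of the green cells.
4. Do the same for the GFP-only plates, as the usual check on whether plasmid uptake or GFP itself accounts for a difference.
5. Report the mean difference and its confidence interval for each construct, treating the four electroporations as your replicates.

Some nongreen cells may express faintly, so check that a modest change of threshold leaves your conclusion intact. A consistent increase with GFP-FAK, beyond any seen with GFP alone, supports the reading that FAK raises vimentin in isolated cells.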